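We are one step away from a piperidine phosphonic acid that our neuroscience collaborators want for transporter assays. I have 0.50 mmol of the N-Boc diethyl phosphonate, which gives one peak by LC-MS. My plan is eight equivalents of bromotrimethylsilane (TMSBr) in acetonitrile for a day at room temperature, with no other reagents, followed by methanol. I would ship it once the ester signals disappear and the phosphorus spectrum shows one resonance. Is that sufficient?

Both checks could pass with N-ethyl piperidine in the vial. The esters release ethyl bromide while Boc comes off, and even your base-free, room-temperature mixture may leave nitrogen unprotonated and able to react. Workup cannot undo this.

Capture the ethyl bromide as it forms by adding dry 3-mercaptopropyl silica (2.0 mmol of thiol, or 1.6 g at 1.25 mmol/g) together with triethylamine (2.0 mmol). Do not add the base alone, as it could encourage alkylation. Suspend both with your substrate in dry acetonitrile under nitrogen, drip in 4.0 mmol of TMSBr at 0 °C, and let it warm. When LC-MS shows complete deprotection, filter, rinse with acetonitrile and concentrate. Give the residue an hour in aqueous methanol, wash the silica with that solvent, and desalt the combined solutions by ion exchange.

Before shipping, investigate any ion 28 units too heavy. N-ethyl methylene protons appear near 3.2 ppm, and those of leftover ester near 3.9 ppm. Support for this recipe is narrow, so rehearse it on a tenth of your batch.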